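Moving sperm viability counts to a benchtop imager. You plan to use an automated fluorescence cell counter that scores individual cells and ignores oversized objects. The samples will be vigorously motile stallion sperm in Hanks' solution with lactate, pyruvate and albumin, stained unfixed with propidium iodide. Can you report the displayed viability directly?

Every swimming sperm is alive, so viability should at least match motility. By flow cytometry, such samples read roughly 20–30 percentage points below motility, and exclusion of clumped live cells is the suspected reason. If your counter loses live cells too, it will read low. Measure both percentages on a vigorous control and inspect it for clumps. Using a fixable viability dye, fixing, and dispersing with Triton X and Accumax nearly closes the gap in cytometry. If your counter shows a clear shortfall, try that first, and adopt it if agreement with motility is restored.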